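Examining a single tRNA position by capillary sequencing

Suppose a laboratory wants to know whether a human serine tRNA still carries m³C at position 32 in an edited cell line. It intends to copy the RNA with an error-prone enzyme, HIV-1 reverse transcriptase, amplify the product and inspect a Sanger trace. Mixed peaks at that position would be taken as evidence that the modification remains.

Only cDNA that crosses the modified base can contribute to this trace. On synthetic m³C RNA, the HIV reaction stops more often than ProtoScript II and gives no more mutations, leaving fewer informative copies. That ranking is known for one sequence context, so include parental RNA to check that the Sanger readout shows the signal. Use ProtoScript II in its supplied buffer with 1 mM dNTPs, 10 mM DTT and RNase inhibitor for one hour at 42 °C. Score the site as methylated only when its non-C peaks reproducibly shrink after AlkB demethylation.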